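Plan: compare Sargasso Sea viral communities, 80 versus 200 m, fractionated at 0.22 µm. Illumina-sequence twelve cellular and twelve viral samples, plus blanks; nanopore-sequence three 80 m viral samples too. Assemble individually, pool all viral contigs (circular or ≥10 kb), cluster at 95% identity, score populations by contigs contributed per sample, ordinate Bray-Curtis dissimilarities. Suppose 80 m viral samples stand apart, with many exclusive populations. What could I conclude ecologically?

Scoring populations by contributed contigs assumes that a virus present in two samples is equally likely to assemble in both. Short-read assembly works best on nearly clonal, well-covered genomes, such as those of cultured isolates. Ocean viruses often lack both properties: many are rare, and abundant ones can comprise so many related strains that their assemblies break well below 10 kb. A zero in this table therefore means only that no qualifying contig was assembled.

Nanopore reads can span those variable regions, and sometimes whole genomes, but only three 80 m viral samples receive that advantage. A population equally abundant at both depths could yield a long contig only there and be scored as exclusive. Pooling and clustering do not repair this, because credit still goes to the sample that supplied the contig. To distort Bray-Curtis distances, the additional contigs would need to form a substantial share of those samples' totals, which is likely with a 10 kb cutoff. Separation of the three nanopore samples from any Illumina-only 80 m viral samples would be especially telling.

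Real depth structure is also plausible, since light and hosts such as Prochlorococcus decline sharply between 80 and 200 m. However, unequal assembly predicts the same pattern, and clean blanks cannot distinguish the two explanations.

As it stands, the result would not establish a distinct or richer 80 m viral community, and much of the exclusivity is likely to be technical. Illumina reads from all 24 samples should be mapped to the pooled population representatives at comparable sequencing depth, with a consistent detection threshold, such as 70% genome coverage, and length-normalised abundances. The ordination should then be repeated using a catalogue built only from Illumina assemblies. Separation by depth within the same size fraction that survives both analyses would support an ecological difference.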